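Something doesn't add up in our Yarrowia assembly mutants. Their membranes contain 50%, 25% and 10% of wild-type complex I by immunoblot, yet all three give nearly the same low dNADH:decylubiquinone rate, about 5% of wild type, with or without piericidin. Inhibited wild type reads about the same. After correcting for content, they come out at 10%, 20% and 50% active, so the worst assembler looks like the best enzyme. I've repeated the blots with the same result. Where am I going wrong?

You are dividing assay background by complex I content. The 5% rate survives piericidin and matches inhibited wild type, so it is not evidence of normal complex I turnover. Dividing that constant by 0.50, 0.25 and 0.10 gives exactly your 10%, 20% and 50%. Your blots are probably fine.

Normalise only rates that clearly exceed background, and report content separately. You can subtract each sample's piericidin-insensitive rate here because it matches inhibited wild type, whereas a higher dNADH rate with piericidin could reflect true resistance. All three mutants then have no detectable activity, and they cannot be ranked. That is informative, because even the 10% mutant should read about 14 to 15% of the total wild-type rate if its enzyme were fully active.

I would proceed as follows:

1. Recalculate from the existing traces, with a confidence interval for each difference between uninhibited and inhibited rates. Report upper limits. For example, a detection limit of 1% of wild type would mean less than 2%, 4% and 10% of normal activity per unit of content.

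2. Check what the blot is counting. In assembly mutants, a subunit can persist in intermediates that cannot reduce quinone. Run blue native PAGE with an immunoblot and NADH/nitroblue tetrazolium staining. Finding only subcomplexes would indicate failed assembly, whereas a full-sized band would suggest an inactive or nearly complete enzyme.

3. Measure dNADH:hexaammineruthenium activity, using about 2 mM acceptor, as an independent estimate of flavin site content. Retained activity here without piericidin-sensitive quinone reduction places the defect downstream of the flavin.

4. If small residual activities matter, repeat with two to four times more membrane protein and paired inhibitor controls. Include wild type diluted to 10%, 5% and 2% with membranes from a complex I deletion strain, if you have one, to establish what you can detect. A blank without membranes will show how much background is nonenzymatic.

If the differences remain indistinguishable from zero, report "no detectable piericidin-sensitive activity" with the detection limit, and drop the content-corrected percentages. There is no need to repeat the denaturing blots again.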